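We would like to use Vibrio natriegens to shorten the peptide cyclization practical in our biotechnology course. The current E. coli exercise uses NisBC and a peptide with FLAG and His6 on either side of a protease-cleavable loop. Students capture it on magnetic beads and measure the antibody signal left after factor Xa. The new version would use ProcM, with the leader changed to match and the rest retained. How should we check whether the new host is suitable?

Settle the reporter in E. coli before judging the host. Changing synthetase reopens the choice of tags, because they sit within the peptide being modified. ProcM may produce no ring beside the densely charged FLAG, even though NisBC does, and you could easily blame that on Vibrio.

First, make two precursors with the ProcM leader, one retaining FLAG and one carrying the more nearly neutral HA. Keep His6 in both, and treat HA as the likelier success.

Second, express each in E. coli with and without ProcM. Run your bead assay and report the digested reading as a percentage of the mock-digested reading. Check that replacing either ring-forming residue with alanine removes protection. If neither precursor is protected, verify the enzyme on a natural substrate by mass spectrometry and fragmentation.

Third, move the working pair and its controls into V. natriegens. A loss of protection at this stage gives you a reason to examine expression in that host.

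HA's advantage is not established across designs or organisms, so wait for your own comparison before buying antibody for the class.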